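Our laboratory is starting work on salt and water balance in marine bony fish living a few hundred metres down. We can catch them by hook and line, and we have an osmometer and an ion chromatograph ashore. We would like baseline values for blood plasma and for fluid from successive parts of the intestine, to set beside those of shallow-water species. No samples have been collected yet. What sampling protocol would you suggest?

Put most of your catch straight into aerated seawater at the temperature of its habitat, and allow it to recover before measuring a baseline. You will therefore need a species that survives the ascent.

Freshly landed fish seem closest to nature, but even eight minutes of being pulled upward can apparently force seawater into the gut, whether or not there is a swim bladder. Seawater carries more NaCl and less Mg²⁺ than intestinal fluid. Anterior Na⁺ can reach several times its resting level, with Cl⁻ and osmolality also rising and Mg²⁺ falling. The posterior gut changes less, so the fish appears to be absorbing salt along its length.

Set aside a smaller group for dissection on deck, and label its values as affected by capture. Keep the others undisturbed, sampling batches over roughly nine days to seven weeks. The minimum recovery time has not been established, so accept a baseline once successive batches agree. Each batch needs at least four days without food or handling.

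Take blood first, euthanise, and collect fluid from each segment into its own tube. Note any food present, remove solids, and use one processing routine for both groups. Analyse the effects of group, segment and their interaction, treating segments as repeated measures within a fish.

Then make two checks. First, subtract each animal's plasma osmolality from its anterior fluid osmolality. Expect nearly zero at rest, whereas about 100 mOsm/kg with high Na⁺ and low Mg²⁺ suggests intrusion. Second, approximate the seawater fraction using anterior Na⁺ in (deck − recovered)/(seawater − recovered).

Holding removes the pressure of depth, which limits your comparison with shallow species. To explore the contribution of stress, chase some recovered fish through gradually warming water for as long as an ascent takes. Expect this to explain only part of the plasma rise. Its effect on gut fluid is unknown, so collect that too if numbers permit.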